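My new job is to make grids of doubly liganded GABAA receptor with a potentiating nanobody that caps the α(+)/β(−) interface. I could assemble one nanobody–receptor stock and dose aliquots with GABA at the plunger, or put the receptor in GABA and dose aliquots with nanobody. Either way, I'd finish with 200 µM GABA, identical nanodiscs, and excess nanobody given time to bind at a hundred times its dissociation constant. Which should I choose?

Incomplete nanobody binding is the obvious fear, but that excess takes care of it on both routes. The real difference is whether the conformation gets stabilised before or after the cargo is aboard. Anything that holds a lidded site in its closed form could keep cargo out as well as in, and needn't touch the lid to do so.

On the first route, the nanobody's slight contact with β would probably lean that subunit over and close loop C on its other face. I could get a singly occupied receptor whose backbone looks just like the doubly occupied one. Favourable coupling between nanobody and GABA doesn't reassure me, since it describes equilibrium and says nothing about how quickly GABA enters.

I'll take the second route. The mechanism isn't proven, but a potentiator that arrives first can apparently lock agonist out of the contacted subunit from a remote footprint, and avoiding that costs me nothing. The receptor goes into 200 µM GABA, the nanobody follows with GABA held constant, and both incubation times go in my notebook. After refining without symmetry, I'll contour on the uncontacted site's GABA and build the second ligand only if its own density supports it at that level.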